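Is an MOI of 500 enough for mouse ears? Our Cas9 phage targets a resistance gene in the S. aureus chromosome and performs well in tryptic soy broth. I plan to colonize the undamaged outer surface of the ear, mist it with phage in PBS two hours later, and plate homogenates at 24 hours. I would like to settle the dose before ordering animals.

Put the phage in a hydrogel and keep the ear moist for as long as killing takes in broth. A mist is gone in around a quarter of an hour, so even your dose could show no effect. The likely reason is that dried bacteria cannot make Cas9, although the DNA may already be inside.

Start with 10 µL of stock in 40 µL of sterile gel without antimicrobials, and prepare non-targeting phage the same way. Watch for grooming. The evidence is slim, so keep PBS groups for both phages as a check.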